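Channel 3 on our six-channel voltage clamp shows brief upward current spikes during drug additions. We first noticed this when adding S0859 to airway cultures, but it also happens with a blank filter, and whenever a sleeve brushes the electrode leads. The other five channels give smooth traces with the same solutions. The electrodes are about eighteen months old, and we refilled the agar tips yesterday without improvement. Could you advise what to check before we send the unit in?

The likeliest cause is a loose or high-resistance connection in channel 3's electrodes or leads, probably on the voltage-sensing side. That makes it sensitive to movement and static, which the clamp turns into current spikes. The blank filter rules out the cells, and the sleeve effect rules out S0859, so the unit probably won't need to go in.

The quickest test is to swap parts with a good channel. With blank filters mounted, exchange the voltage electrodes, current electrodes, leads and input module (if detachable), one at a time. Take the channel out of clamp before unplugging anything, and repeat the sleeve test after each swap. Whichever part takes the spikes with it is the culprit.

If it's a lead, flex it gently near each plug to find the break, and replace it. Clean any salt from the connectors with distilled water and then alcohol, dry them fully, and check that they grip. If it's an electrode, look for a bubble behind the agar or at the tip, then inspect the silver and its joint to the wire, which fresh agar wouldn't fix. Rechloride wire electrodes in bleach for 15 to 30 minutes, or replace worn pellets. A good voltage pair should sit steadily within a few millivolts of each other in the same solution.

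If waving a sleeve nearby causes spikes without contact, suspect grounding or shielding. Compare channel 3's ground connections with the others, and touch the grounded frame before pipetting. Taping the leads clear of your hand's path helps either way.

If the fault stays with channel 3, connect a dummy membrane or the manufacturer's test resistor and gently move the plug. A quiet trace points back to the chamber, so check electrode seating and leaks. Spikes with a dummy load and known good cables justify a repair. Send that trace with the unit, and use the other five channels until it goes.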